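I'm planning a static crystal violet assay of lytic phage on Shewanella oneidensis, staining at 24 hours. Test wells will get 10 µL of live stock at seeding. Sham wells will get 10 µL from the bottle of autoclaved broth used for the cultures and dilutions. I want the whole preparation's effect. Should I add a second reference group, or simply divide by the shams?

A heated control liquid does make me pause, because a sham that moves the readout shifts every result calculated from it. Heat-inactivated phage stock can increase biofilm, hiding stimulation and exaggerating removal. The cause is unknown and findings vary among labs, so anyone using it should check.

For that to happen, though, the control wells must receive heated lysate. Yours receive only the broth that the cells are already growing in, at a matching volume. That is the very reference against which heated stock would be checked.

Simply divide by the shams. Subtract blanks, and within each independent experiment report 100 × (live − sham) / sham.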